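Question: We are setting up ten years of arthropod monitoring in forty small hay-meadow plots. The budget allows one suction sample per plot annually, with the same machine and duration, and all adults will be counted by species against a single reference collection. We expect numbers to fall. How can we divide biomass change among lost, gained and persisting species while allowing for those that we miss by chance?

Best answer: Shifting identifications would normally be my first concern, but your reference collection guards against them.

With no replicates, you must manufacture a picture of "no change" from the data themselves. If the ingredients come from different times, real change can enter that picture and be discounted as error. Here the tempting recipe is to pool two years and reshuffle, keeping their totals. That carries your expected fall in numbers, along with real turnover, into the baseline, so subtracting it understates decline.

Make your replicates within each sampling event:

For a sample of N animals, draw k from a Poisson distribution with mean N/2, repeating if a half would be empty. Assign k animals at random, without replacement, to A and the others to B. Partition A against B and B against A for your zero-year controls. Compare years using A with A and B with B, from several starting years.

Then regress each component on lag, controls included, with random effects for plot, starting year and comparison year. Fit this to 1,000 random subsets that use each plot-year only once, and report the median with the 2.5th and 97.5th percentiles.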